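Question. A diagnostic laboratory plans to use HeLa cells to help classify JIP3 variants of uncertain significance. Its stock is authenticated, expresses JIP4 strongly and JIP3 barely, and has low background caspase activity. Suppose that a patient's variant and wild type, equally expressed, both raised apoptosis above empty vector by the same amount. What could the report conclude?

Model answer. The benchmark here is a normal protein placed in cells that already express a close substitute. Such a benchmark can itself be harmful, probably because the shared activity overshoots, and matching it then says little about being normal.

In HeLa, wild-type JIP3 kills when its paralog JIP4 is present. The patient's variant might be killing in the same way, or through a toxic property of its own. Reporting it as benign could therefore dismiss the cause of the disease.

The result is inconclusive, because the paralog can mask a toxic gain of function. The laboratory should run vector, wild type and variant 24 hours after either control or JIP4 siRNA, starting at 7.5 nM. It should verify depletion, equal expression and healthy vector cells, and normalise within each siRNA. If both constructs fall to baseline, this assay gives no evidence of added toxicity. If only the variant keeps killing, the report can support a gain of function, to be confirmed in patient cells against corrected controls.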